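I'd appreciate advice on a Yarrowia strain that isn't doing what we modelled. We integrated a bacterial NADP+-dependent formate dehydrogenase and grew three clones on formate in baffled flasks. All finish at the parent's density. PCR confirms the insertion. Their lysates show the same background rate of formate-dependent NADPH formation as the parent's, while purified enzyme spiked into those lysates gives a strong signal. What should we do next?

Your lysates have no added activity, and the spike shows that the assay would detect it. When an active NADPH enzyme gives no gain on formate, oxidative damage may be offsetting its benefit, and I would compare both strains with and without antioxidant. Your construct makes no detectable extra NADPH to cause that damage, so ordinary expression troubleshooting is the right course.

1. Sequence the whole cassette, including the promoter and junctions. A PCR band won't exclude a frameshift.
2. Measure the transcript by RT-qPCR. If it is scarce, change the promoter or integration site.
3. Blot soluble and insoluble fractions. If protein is missing despite good transcription, review codon usage and the start context. If it is insoluble or inactive, try cooler growth, removing any tag, or another homolog.
4. Once activity is clearly above background, repeat the growth comparison over several passages with carbon-free controls.

So far, your model's prediction is untested. Should a working enzyme still give a tie, measure reactive oxygen species yourself, because their response to added NADPH varies from lab to lab.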